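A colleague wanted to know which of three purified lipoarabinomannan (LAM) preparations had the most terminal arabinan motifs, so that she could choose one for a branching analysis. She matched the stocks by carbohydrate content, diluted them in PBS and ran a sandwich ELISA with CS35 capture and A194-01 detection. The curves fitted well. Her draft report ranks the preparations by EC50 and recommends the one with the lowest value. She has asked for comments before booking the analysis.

Ranking untreated preparations by EC50 is customary, but it reflects only the termini that antibodies can reach. Around a third or more can carry succinate, which probably hides the epitope. Her winner could simply be the least esterified preparation.

She should repeat the ranking after deacylation. Half of each stock goes into 0.25 N NaOH, initially for two hours at 37 °C, followed by equimolar acid and desalting. The other half receives premixed acid and base and the same handling. After matching recovered carbohydrate again, she should titrate all six samples, allowing four extra twofold dilutions for the treated ones, which may plateau at about a tenth of the usual concentration.

The sandwich format must stay. LAM stripped of its anchor's fatty acids coats polystyrene poorly, whereas CS35 still captures it well.

For each preparation, she should report native EC50 divided by deacylated EC50. If treatment brings the curves together, acylation probably drove the original ranking. Base may also disperse aggregates, so these ratios cannot count masked sites, and any claim about branching still needs chemical confirmation.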